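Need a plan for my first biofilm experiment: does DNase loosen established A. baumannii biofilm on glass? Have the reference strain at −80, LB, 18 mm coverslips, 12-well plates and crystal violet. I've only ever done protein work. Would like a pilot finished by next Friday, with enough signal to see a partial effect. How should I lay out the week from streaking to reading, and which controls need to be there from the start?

Grow biofilms for 24 hours, treat with DNase I, and measure what remains. Get DNase I and acetic acid now, and arrange BSL-2 training.

- Monday: Streak onto LB agar at 37 °C and sterilize coverslips.
- Tuesday: Start three LB cultures from separate colonies and grow for about 24 hours at 37 °C without shaking. Static starters can give much more biofilm on glass than shaken ones, even diluted to the same OD, leaving more room to see partial removal.
- Wednesday: Mix the starters and promptly dilute to OD600 0.05 in fresh LB. Stand coverslips in the wells, half submerged (about 3 mL), because biofilm forms mainly at the air-liquid line. Incubate static and humidified at 37 °C.
- Thursday: Dip in PBS, then treat for 2 hours at 37 °C with 100 µg/mL DNase I in Tris-buffered saline, pH 7.5, containing 5 mM MgCl2 and 1 mM CaCl2. Cover the whole band. Rinse and air dry.
- Friday: Stain with 0.1% crystal violet for 15 minutes, rinse, and extract in fresh wells with 2 mL of 33% acetic acid. Read 200 µL at 590 nm.

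For each culture, run triplicates of DNase, buffer alone (your main comparison) and heat-inactivated DNase, plus sterile LB coverslips as blanks. Confirm on a gel that the enzyme digests spare DNA and the heated aliquot doesn't.

Always rinse by dipping, since squirting strips biofilm. Yield varies by strain, so stain a spare on Thursday before treating, aiming for roughly 0.5 to 1.5 above blank. If it is faint, grow the rest another day, then treat and read on Friday.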